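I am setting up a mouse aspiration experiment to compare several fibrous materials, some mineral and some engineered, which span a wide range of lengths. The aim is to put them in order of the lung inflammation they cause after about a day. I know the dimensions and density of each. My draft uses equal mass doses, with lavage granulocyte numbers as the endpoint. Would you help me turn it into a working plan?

A ranking taken straight from those numbers could place a highly damaging fibre below a gentler one. Lavage retrieves free cells from accessible airspaces, and the congestion, aggregates and thickening caused by long mineral fibres may prevent their release. Your most important change is to examine unlavaged tissue at the same time point.

1. Split every group into lavage and histology animals before dosing, keeping dose and timing identical. Include a vehicle group and both short-fibre and long-fibre controls. If mice are scarce, consider tying off one lung for sections and washing the other with less fluid.

2. Calculate mean fibre mass as density × π × diameter² × length / 4, and divide the dose mass by it. Match or report this fibre number, since equal masses can differ severalfold.

3. Wash whole lungs three times with 0.8 mL of cold saline and note the volume returned. Granulocyte number is total cells multiplied by the granulocyte fraction.

4. Fill the unlavaged lungs with 10% formalin and embed the lobes flat. Stain 4 μm sections from all of them with haematoxylin and eosin, because damage is uneven.

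5. Code the slides and use a predefined scale for the extent of infiltrates, early granulomas and interstitial thickening, including around vessels and bronchioles.

6. Rank only once you have both readouts. Accept the order where they match. Severe lesions alongside a modest count indicate a probable undercount, so list that material as tied or unresolved and show both. A weakly inflammatory material must be low on each.

If your long-fibre control shows up in sections alone, do not trust the lavage order. Check fluid return in conflicting groups, remembering that cells can be trapped despite a normal volume.

Support for this reversal is narrow and the explanation is unproven, so no numerical correction is justified. Lavage may suffice for different lengths of one material causing mild lesions. Long-term safety is a separate question that also involves biopersistence and exposure.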